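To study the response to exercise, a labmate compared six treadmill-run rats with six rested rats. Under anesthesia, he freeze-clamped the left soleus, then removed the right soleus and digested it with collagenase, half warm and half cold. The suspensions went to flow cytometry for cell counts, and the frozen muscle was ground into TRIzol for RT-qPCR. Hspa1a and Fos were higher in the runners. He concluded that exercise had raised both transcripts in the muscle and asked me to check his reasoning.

His reading is sound, subject to the ordinary qPCR checks. Stress transcripts become ambiguous when RNA is collected from cells that were alive during tissue digestion. Such cells can make new messages even in the cold, so agreement between warm and cold preparations would not establish that the messages were there beforehand. Resolving that takes 4-thiouridine labeling during digestion and a labeled intact control.

Here the RNA came from the freeze-clamped muscle. Freezing stopped transcription, and TRIzol prevented it from resuming. The digested tissue supplied only cell counts, so it contributed nothing to the expression measurement. No labeling experiment is needed, and he can finish in the normal way.

1. Confirm that RNA integrity is comparable between groups, treat with DNase, and reverse transcribe equal amounts from every rat.
2. Inspect the controls lacking template or reverse transcriptase. Check that each primer pair gives one product and amplifies with close to 100% efficiency.
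3. Verify that at least two reference genes are stable between running and resting animals.
4. Average the technical replicates. For each rat, calculate ΔCt as the target Ct minus the mean Ct of the reference genes.
5. Subtract the mean ΔCt of the rested group from that of the runners to obtain ΔΔCt. The fold change is 2 raised to the power of −ΔΔCt.
6. Compare the ΔCt values with Welch's t test, using six animals per group and adjusting for the two targets. Report the fold changes with confidence intervals and show each animal's value.

The methods should state the interval between exercise and freezing, since both transcripts change quickly. Whole muscle also contains several cell types, so the claim belongs to the tissue as a whole. If the checks pass and the differences hold, he can report that running increased Hspa1a and Fos RNA in the soleus.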